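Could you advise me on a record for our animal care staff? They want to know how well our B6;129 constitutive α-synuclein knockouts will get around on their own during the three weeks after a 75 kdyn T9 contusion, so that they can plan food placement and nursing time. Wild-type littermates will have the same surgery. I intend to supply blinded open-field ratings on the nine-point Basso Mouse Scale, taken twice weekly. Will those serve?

A drug-free locomotor score records the walking a mouse actually does, which can fall short of what its cord can support. These knockouts score about two points below controls after this injury despite greater axon survival just above the lesion centre, and the dopamine agonist SKF-81297 briefly improves their stepping. That matters when you are judging tissue protection or unused capacity. Your staff need to know about unassisted movement, and the deficit is real whatever produces it. Collect the ratings as planned, and base food placement and nursing on them.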